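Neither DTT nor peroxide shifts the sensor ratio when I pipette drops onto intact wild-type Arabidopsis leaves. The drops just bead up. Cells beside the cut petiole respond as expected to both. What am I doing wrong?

Your solutions aren't getting through the cuticle. The response beside the cut shows that the sensor, reagents and imaging all work.

Cut 4 to 5 mm discs and put them in a 10 ml syringe with a few millilitres of solution. Expel the air, seal the tip, pull the plunger for ten seconds and release slowly. Repeat two or three times, until the discs are evenly dark and translucent. Start with fresh 10 mM DTT or 10 mM peroxide and follow the ratio until it plateaus, usually within 5 to 20 minutes. Mount in the same solution so the response doesn't reverse, and image away from the wounded edge. If one disc gets both, use DTT first and wash well.

For attached leaves, infiltrate through the underside with a needleless syringe, ideally a few hours into the light period when stomata are open. If you need surface application, add 0.01 to 0.02% Silwet L-77, though uptake will be less even. Should the response remain patchy, peel off the lower epidermis with tape and float the exposed mesophyll on the solution.

Include a buffer-only control handled identically, with surfactant if used, and take resting readings before infiltration, because flooding the air spaces can itself shift the ratio.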